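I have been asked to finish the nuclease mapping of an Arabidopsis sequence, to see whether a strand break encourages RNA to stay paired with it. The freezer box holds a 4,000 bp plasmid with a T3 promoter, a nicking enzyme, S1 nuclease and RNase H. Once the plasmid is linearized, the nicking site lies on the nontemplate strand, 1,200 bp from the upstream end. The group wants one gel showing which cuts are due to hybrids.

My instinct is to count only the cuts that RNase H abolishes. But that requires the displaced strand to return to its partner, and mine has a free end. It can peel off and fold, probably into ordinary hairpins. The RNA would then be the template's only cover, and removing it would give S1 a gap to cut. I could end up rejecting real hybrids because cleavage went up.

I will first run a DNA folding prediction on the nontemplate sequence beyond the nick. Strong folding would make a fork more plausible, though I have no cutoff to apply. Then I will verify that nicking converts nearly all the supercoiled plasmid to open circles, and linearize it.

I need sixteen reactions. Nicked and unnicked DNA, each with and without transcription, will get buffer, S1, RNase H or both enzymes. Since S1 can cut opposite a plain nick, I will titrate it until nicked, untranscribed DNA is barely touched.

The two enzymes must go in together, so that S1 is present when a gap opens. If I also try them in succession, I will vary the wait and keep the simultaneous tube, because gaps may close.

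Where should I look on the native gel? The upstream piece ends at the nick, giving a sharp 1,200 bp band. Allowing 100–200 nucleotides for the hybrid, the other piece is 4,000 − 1,200 − hybrid length, a smear around 2,600–2,700 bp. Both should be strong only with nicking, transcription and both enzymes. Much DNA should stay full length, unnicked DNA should hardly break, and S1 alone should mostly clear the slow R-loop smear.

I will verify RNA removal by loss of the S9.6 supershift. A vanished bisulfite footprint would not establish reannealing, but atomic force microscopy could reveal leftover forks. This picture rests on one GC-skewed region in vitro, and my plant sequence may simply reanneal. The controls will help me tell.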